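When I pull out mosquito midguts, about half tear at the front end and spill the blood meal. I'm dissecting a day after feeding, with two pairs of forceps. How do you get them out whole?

You're most likely pulling against the foregut while it's still anchored in the thorax. A day after feeding, the gut is stretched thin and tears before that attachment gives, so free the front end first.

Chill the mosquitoes and dissect in a drop of cold PBS, keeping the gut submerged. Remove the head, then cut through the rear of the thorax with a needle or scalpel, leaving a stub of narrow anterior midgut ahead of the meal. Hold the cuticle at the front edge of the abdomen, nick it near the second to last segment, and draw the tip away slowly. If the gut resists, stop and peel the abdominal wall open along one side, since a full gut can burst squeezing through a small opening. Trim the hindgut and Malpighian tubules last.

If the tears occur where you grip, you're probably pinching the gut through the body wall. Take only cuticle, and check your forceps for hooked tips. Transfer guts by the hindgut or with a wide-bore pipette tip rinsed in BSA to prevent sticking.

Should they still burst, wait until 30 to 36 hours if the experiment allows, when the meal is smaller. For histology, you can instead fix opened abdomens in 4% paraformaldehyde for about an hour before removing the firmer gut. If you'll be immunostaining Plasmodium falciparum ookinetes, first compare fixed and unfixed samples from a known infected batch, since the anti-Pfs25 clone 32F71 may not bind after paraformaldehyde, making infected guts look empty.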